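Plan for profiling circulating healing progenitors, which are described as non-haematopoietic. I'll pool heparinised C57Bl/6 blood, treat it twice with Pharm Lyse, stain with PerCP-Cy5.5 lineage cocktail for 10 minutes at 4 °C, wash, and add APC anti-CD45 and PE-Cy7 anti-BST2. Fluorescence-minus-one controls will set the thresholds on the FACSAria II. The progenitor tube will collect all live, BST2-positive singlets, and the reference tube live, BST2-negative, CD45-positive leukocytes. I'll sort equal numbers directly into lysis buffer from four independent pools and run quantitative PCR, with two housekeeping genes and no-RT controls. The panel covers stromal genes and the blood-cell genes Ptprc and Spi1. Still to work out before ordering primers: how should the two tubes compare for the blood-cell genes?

The expectation of low blood-cell transcripts depends on the progenitor tube containing non-haematopoietic cells, but your gate selects only live, BST2-positive singlets. You stain for lineage and CD45 without using either to exclude cells from that tube. BST2 is abundant on plasmacytoid dendritic cells and is also found on plasma cells and, at lower levels, other leukocytes. A fluorescence-minus-one threshold will admit these dimmer cells too, because their staining is real.

For this to be harmless, progenitors would have to greatly outnumber BST2-positive leukocytes. The reverse is much more likely. Plasmacytoid dendritic cells alone make up roughly a few tenths of a percent of blood leukocytes, while circulating non-haematopoietic cells are expected to be very rare. These dendritic cells express both Ptprc and Spi1. Equal cell numbers, housekeeping normalisation and no-RT controls cannot correct for sorting the wrong population.

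As planned, both tubes should show strong Ptprc and Spi1 expression, probably within a few fold of each other. Spi1 could shift either way with the proportions of myeloid cells and lymphocytes, and any stromal signal will be diluted. That would say nothing about whether the progenitors themselves are haematopoietic.

Gate the progenitor tube as lineage-negative, CD45-negative and BST2-positive, and run a pilot to check yield and purity. Keep both primer pairs, since those transcripts should then be very low or absent. Spi1 is the more independent test, because sorting against CD45 already selects for low Ptprc.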